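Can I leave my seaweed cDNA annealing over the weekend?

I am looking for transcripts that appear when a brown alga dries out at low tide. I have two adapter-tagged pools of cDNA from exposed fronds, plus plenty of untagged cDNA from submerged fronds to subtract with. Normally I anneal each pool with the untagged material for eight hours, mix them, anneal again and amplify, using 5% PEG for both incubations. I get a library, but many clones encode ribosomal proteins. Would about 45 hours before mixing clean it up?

**Best answer:** It should help, provided you also push the second annealing harder. Change the time alone and you may get an empty lane.

What you are doing is suppression subtractive hybridization, and its PCR needs molecules with a different adapter on each strand. Those can only arise after mixing, from leftover single strands. For an abundant fragment, the leftover concentration is about 1/(kt), with k the reassociation rate constant and t the time. After a weekend, these strands are so scarce that they hardly find partners, and putting two such samples together concentrates nothing. On paper the yield declines gently, but in practice it can drop below what PCR recovers. More PEG crowds the strands together and gets them pairing again.

Set up each tagged pool at about 10 ng, with a 60-fold excess of submerged-frond driver, in 5 µl of your 5% PEG buffer. Denature under oil and leave at 68 °C for 45 hours. Merge the two without another melt, and **bring PEG up to 15%**. The stock volume to add is the sample volume × (target − current)/(stock − target). With 50% PEG 8000, that is 10 × 10/35, or about 2.9 µl. Give it 24 more hours, then dilute, fill in the ends and do your nested PCR.

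Neither additional driver nor additional cycles is a dependable replacement. Without the extra PEG, stay at eight hours.

Trouble at constant PEG can start around 18 hours, but that figure has a narrow basis in mammalian material and may shift for algae. Try 8, 18 and 45 hours, each with and without the addition, and spike a foreign cDNA into the tester before digestion and ligation. Among conditions that reliably give product, use qPCR to pick the one where the spike rises most and both abundant and rare shared transcripts become low without disappearing.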